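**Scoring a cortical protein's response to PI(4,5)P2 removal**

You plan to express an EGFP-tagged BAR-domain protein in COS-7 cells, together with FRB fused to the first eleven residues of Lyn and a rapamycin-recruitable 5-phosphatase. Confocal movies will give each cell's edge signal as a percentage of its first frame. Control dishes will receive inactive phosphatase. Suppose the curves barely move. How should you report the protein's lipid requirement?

**Check first.** Find out whether the Lyn anchor has already reduced localization, as it does for at least one oligomerizing lipid-binding protein in these cells. Your control dishes share the anchor, and first-frame scaling erases baseline differences, so neither will reveal this.

**Procedure.** Image untreated cells expressing your protein alone or with the anchor. Match expression, total DNA and time since transfection, and put lipid reporters in other dishes. Compare unscaled L = 100 × M/(M + C), using mean membrane (M) and cytosolic (C) intensities. Measure free EGFP as the floor.

**If L is unaffected and well above the floor.** Once reporter release confirms depletion, report retention over minutes. A role in recruitment or assembly remains possible.

**If L is lower with the anchor.** Report the flat curves as inconclusive. Leave the anchor out and co-express constitutively active 5-phosphatase IV for 14 hours, with inactive-enzyme and protein-only controls. Verify that a PI(4,5)P2 reporter is displaced and a phosphatidylserine reporter is retained. If only the active enzyme lowers L, report support for lipid dependence, direct or indirect.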